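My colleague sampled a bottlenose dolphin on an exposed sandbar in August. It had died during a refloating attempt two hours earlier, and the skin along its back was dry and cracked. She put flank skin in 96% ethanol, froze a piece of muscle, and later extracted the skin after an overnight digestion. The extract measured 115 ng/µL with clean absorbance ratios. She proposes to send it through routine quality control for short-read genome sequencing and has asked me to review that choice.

Her choice is sound. Skin becomes a doubtful source when a carcass has lain out long enough to mummify. Prolonged sun and weather probably fragment the DNA at the surface, and a generous yield can then conceal poor integrity. In those animals, deep muscle frozen without ethanol can provide longer fragments.

This dolphin had been dead for two hours. A stranded animal's back can dry and crack while it is still alive, so that appearance does not indicate a long exposure after death. Skin from an animal that has just died generally gives plentiful, clean, intact DNA, and either ethanol or freezing preserves it well. Switching to muscle would probably cost her yield for no expected gain.

She should submit the skin extract as proposed and leave the muscle in the archive. Laboratories report mixed results on which tissue performs best, so she should read the usual electrophoresis trace when it arrives. If integrity, amount, and purity each meet the provider's specification, library preparation can go ahead.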